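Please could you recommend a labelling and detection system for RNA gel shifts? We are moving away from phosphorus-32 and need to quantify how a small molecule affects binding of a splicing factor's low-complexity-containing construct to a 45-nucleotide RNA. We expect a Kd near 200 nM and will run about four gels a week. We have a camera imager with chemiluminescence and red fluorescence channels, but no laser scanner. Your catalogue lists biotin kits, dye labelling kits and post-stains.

I'd use a red dye end label, such as Cy5 if it matches your filters. You can image the wet gel directly and quantify it more reliably than biotin, which needs a transfer that can under-recover complexes. Post-stains are less suitable because protein and compound can affect staining.

At four gels a week, a 3′ labelling kit or an HPLC-purified, prelabelled RNA will do. Start at 5 to 10 nM RNA, keeping biotin in reserve if your camera struggles below 20 nM.

Low-complexity constructs can aggregate, so spin the protein, include 0.01% Tween 20 and image the wells, since a solubility change can mimic inhibition. Also run RNA with compound alone to check for quenching, and confirm that unlabelled RNA competes.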